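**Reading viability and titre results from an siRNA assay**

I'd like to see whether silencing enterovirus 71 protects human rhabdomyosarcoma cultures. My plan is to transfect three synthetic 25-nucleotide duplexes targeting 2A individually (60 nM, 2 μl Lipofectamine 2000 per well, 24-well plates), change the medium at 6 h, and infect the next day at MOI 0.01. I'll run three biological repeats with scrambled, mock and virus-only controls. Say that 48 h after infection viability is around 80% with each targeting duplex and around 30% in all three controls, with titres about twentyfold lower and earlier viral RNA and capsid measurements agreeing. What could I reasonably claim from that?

The main alternative to consider is that transfected duplexes induce interferon, which could suppress a low-MOI infection over several rounds of replication. However, your scrambled duplex delivers the same amount of RNA in the same lipid and protects no better than mock or virus alone. Innate sensing can depend on sequence, but all three targeting duplexes would then have to stimulate similarly strong protection while the scrambled one gave none. That is unlikely, and the same reasoning argues against chance silencing of a host factor.

Transfection might also alter cell growth or the viability signal, but the matching controls argue against that, and lower titres, viral RNA and capsid all support reduced infection in surviving cultures.

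You could reasonably claim that pretreatment with each of these 2A-targeting siRNAs inhibits EV71 replication and substantially protects rhabdomyosarcoma cells, most likely through sequence-specific RNA interference, with about twentyfold less infectious virus and viability of 80% versus 30% at 48 hours. Keep the claim to this strain, dose and timing, since you haven't tested treatment of established infection. Because cleavage destroys the RNA encoding the whole polyprotein, the result identifies 2A as a useful target region without isolating the role of its protease.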